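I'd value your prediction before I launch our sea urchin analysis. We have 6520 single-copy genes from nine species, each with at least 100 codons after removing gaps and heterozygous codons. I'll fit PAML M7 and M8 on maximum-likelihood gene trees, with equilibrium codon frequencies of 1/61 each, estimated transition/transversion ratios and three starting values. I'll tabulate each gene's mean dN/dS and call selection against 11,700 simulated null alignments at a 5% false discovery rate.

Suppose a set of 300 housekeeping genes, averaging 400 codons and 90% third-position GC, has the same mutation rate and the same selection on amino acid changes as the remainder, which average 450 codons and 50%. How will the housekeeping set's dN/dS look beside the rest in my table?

The housekeeping set will look as though it has higher dN/dS, perhaps by roughly 1.5 to 2 times, despite identical selection on its proteins.

My first thought is length, but 400 versus 450 codons only adds a little scatter. The 90% third-position GC matters much more, because frequencies of 1/61 tell PAML that every codon is equally acceptable. With the same mutation rate, something such as codon preference or biased gene conversion is holding those positions at G or C, and that suppresses synonymous substitution. At a twofold site, a simple frequency-weighted estimate gives turnover proportional to 0.9 × 0.1 instead of 0.5 × 0.5, or about a third as much. Fourfold sites lose less. Your model will overcount the synonymous opportunities and undercorrect for repeated hits, so dS comes out low while dN changes much less. The genes at 50% GC suffer far less from this, and averaging over 300 genes won't remove a bias they all share.

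Would the simulations rescue it? They don't alter the tabulated ratios, and nulls generated with equal frequencies lack this bias. Most gene means should still be below 1, but weakly constrained sites could be pushed above 1 and produce extra M8 calls.

I'd refit with gene-specific frequencies, using F3x4 or F61, simulate the nulls with matching composition, and plot dS and dN/dS against third-position GC before interpreting any housekeeping difference.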